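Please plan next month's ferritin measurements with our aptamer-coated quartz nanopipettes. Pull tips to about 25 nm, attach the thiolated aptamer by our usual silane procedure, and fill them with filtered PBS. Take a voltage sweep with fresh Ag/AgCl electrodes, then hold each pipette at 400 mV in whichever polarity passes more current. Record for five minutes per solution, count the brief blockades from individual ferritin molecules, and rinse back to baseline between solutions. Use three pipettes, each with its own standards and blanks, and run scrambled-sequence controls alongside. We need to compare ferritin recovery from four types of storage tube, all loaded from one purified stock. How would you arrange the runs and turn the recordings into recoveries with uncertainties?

Ferritin is about 12 nm across, so it should give clear blockades in a 25 nm tip. I expect a current of roughly 2 nA, which consumes only picomoles of silver chloride in five minutes, so electrode exhaustion is negligible. Diffusion should deliver around two molecules per second at 1 nM, although field-driven transport and missed events could shift that severalfold. Some 600 events would give 4% counting error, enough to resolve substantial losses.

Concentration matters for the tubes too. A few square centimetres of plastic might adsorb up to a microgram, while a millilitre at 2 nM contains about that much. Low nanomolar samples should therefore be both countable and sensitive to tube type. However, standards left in ordinary tubes could lose just as much, inflating every recovery.

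Differences between pipettes are covered by their own calibrations, and the scrambled controls will show whether events depend on the aptamer. I am less sure about stability within a run. Thousands of molecules will pass a sensing region carrying perhaps a few hundred aptamers, so slight retention or coating loss could alter the count rate even when the baseline returns. That could masquerade as a tube effect if I measured the types in sequence.

I will load three tubes per type at about 2 nM and measure each on all three pipettes, in randomized blocks containing one tube of each type. Each block will be bracketed by a reference at the loading concentration, diluted from concentrated stock immediately before recording, as will the standards. Using a fixed detection rule, I will convert blank-subtracted rates through each pipette's calibration and divide by the interpolated reference concentration. After averaging across pipettes for each tube, I will report each type's mean recovery with a 95% interval combining scatter among its three tubes with the shared calibration and reference uncertainty.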